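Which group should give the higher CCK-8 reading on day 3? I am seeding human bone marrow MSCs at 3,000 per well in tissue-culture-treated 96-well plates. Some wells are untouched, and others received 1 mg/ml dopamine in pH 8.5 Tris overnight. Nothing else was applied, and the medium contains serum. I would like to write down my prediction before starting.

Your control is already a good growth surface, and your coating carries no grafted protein. That makes the untouched wells the likely winners. Polydopamine improves attachment, lifting the signal for about half a day, but cells touching it divide more slowly and trail over days 1–3. Serum does not prevent this, and free polydopamine does not mimic it.

Published results are mixed, so verify it by reading at 6, 24, 48 and 72 hours alongside DNA-based counts. A lower total with equal blank-corrected signal per cell means fewer cells, and does not itself show toxicity.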